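Dear colleague,

A behavioural scientist might expect a lonely mouse to pay closer attention to other mice. Yet C57BL/6J mice housed alone from the day before watching others receive tones and shocks later freeze less during their own training than observers kept with cagemates. The reason is unknown. I take from this that a preparation meant to help can leave a living subject in a worse state for the test. Now to your plan.

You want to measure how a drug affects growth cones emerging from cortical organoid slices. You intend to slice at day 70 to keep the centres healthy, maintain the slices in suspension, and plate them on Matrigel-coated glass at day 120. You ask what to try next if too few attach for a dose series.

Your plan also has a well-meant preparatory period. Suspension is your solitary cage, and sticking to glass is the later performance. The mice can't tell us what slices will do, but floating for even a few days can spoil attachment, and you propose seven weeks. The cut surface may heal over, though that is untested. You could spend months screening coatings while the difficulty lay upstream.

I would try fresh slices first, so keep intact organoids now. At day 120, cut the smaller ones at 200–250 µm, give them 1–3 hours in the incubator, and plate on the same coating. You will see some necrosis, but the dead middle generally falls out, and the ring attaches and sprouts within about four days. Recutting your old slices might work, but nobody can promise that, so rely on the whole organoids.

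With best wishes.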